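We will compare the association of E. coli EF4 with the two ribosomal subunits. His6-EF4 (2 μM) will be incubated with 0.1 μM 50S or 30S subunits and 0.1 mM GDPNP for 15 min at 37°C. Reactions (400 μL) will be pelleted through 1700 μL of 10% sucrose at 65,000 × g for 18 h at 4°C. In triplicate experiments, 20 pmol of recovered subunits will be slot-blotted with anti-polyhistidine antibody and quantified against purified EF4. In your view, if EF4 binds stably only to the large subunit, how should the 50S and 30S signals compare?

A sucrose cushion separates by sedimentation rate, so subunits carry bound protein into the pellet while free protein lags. With EF4 in 20-fold excess, could it pellet unaided? At roughly 4 S, it should travel under a centimetre through cold 10% sucrose in this spin, leaving it largely short of the bottom, while both subunits pellet. Any aggregates or carryover would enter both reactions about equally and would not create a preference for 50S.

The 50S samples should therefore give a clearly stronger signal, up to about 20 pmol of EF4 per slot if single-site binding is saturated and survives the spin. The 30S samples should show only low background.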